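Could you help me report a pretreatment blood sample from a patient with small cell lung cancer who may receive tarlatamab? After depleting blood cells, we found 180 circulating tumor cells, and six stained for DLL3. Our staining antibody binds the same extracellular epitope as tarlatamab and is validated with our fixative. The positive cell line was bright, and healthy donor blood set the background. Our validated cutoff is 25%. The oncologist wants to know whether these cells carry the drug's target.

You can report this sample as DLL3-low.

A negative stain can mislead when the antibody recognizes DLL3's cytoplasmic tail, because altered splicing may change the tail while leaving the drug's binding site intact. Your antibody binds the very site that tarlatamab uses, so that explanation does not apply. You do not need a second domain stain or tail sequencing.

1. Confirm that your count includes DLL3-positive cells lacking both epithelial and leukocyte markers, since an epithelial gate can miss them.
2. Divide the positive tumor cells by all tumor cells. If the counts stand, six divided by 180 is about 3%, well below your cutoff.
3. Write: "DLL3-low. The extracellular epitope bound by tarlatamab was detected on 6 of 180 circulating tumor cells."

Tell the oncologist that the ordinary limits remain. Some cells may express DLL3 below your detection limit, and blood may not represent every tumor site. The result counts against abundant target in the sampled cells, but it should not exclude the patient from treatment by itself.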